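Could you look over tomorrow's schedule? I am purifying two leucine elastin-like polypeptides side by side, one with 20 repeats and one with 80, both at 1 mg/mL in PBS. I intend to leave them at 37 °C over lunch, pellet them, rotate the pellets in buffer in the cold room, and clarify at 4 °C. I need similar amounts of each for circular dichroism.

Rotation suits the 80-repeat protein, but the shorter one can remain aggregated in the cold and be lost during clarification. Dilute it threefold beforehand to get below 0.4 mg/mL. Skip the lunchtime incubation: heat only until it aggregates, centrifuge, and chill straight away. Resuspend it ice-cold at that diluted volume, then use an iced sonication bath, starting with 30 minutes, before clarifying. Not every group finds the same behavior, so clarify an aliquot first. If a gel shows product in its pellet, add cold buffer and repeat the sonication.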